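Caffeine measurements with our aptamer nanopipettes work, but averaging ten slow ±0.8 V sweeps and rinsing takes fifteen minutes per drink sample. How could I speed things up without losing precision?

Replace the sweeps with a hold at the voltage that gives your best caffeine response relative to noise, since most of a sweep adds little information. That's usually on the low-current branch, near +0.5 V, where changes in the DNA layer's charge density and permeability tend to reinforce each other. Once the current settles, average for 10 to 20 seconds and normalise to the preceding blank.

- Record one exposure and rinse to see what remains slow. If it's binding, read at a fixed time and calibrate identically.
- If it's rinsing, use a small flow cell or dip through two buffer vials. Diluting drinks toward the lower working range also reduces carryover.
- If holding causes drift, use short pulses or fewer sweeps. Your existing data will show whether three match ten.

Before switching, compare the scatter from six replicates of one drink by each method, then run a standard every five samples or so.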